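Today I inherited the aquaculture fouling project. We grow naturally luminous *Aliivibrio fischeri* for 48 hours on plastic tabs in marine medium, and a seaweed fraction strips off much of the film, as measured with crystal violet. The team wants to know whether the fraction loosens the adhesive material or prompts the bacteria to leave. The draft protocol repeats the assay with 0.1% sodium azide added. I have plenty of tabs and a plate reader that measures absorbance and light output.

That 0.1% stands out as a dose for preserving reagents, with nothing to show that it stops an established film. If the cells keep working, they could leave on cue and I would wrongly conclude that the adhesive had dissolved. *Salmonella* biofilms in dilute broth can need about 6% for 2 hours. The evidence is slim and my species differs, so I must find my own dose.

1. I will prepare azide in marine medium, with 0.60 g made up to 10 mL giving 6% (w/v). That is potentially lethal, so I will weigh it in the fume hood and collect the waste separately.
2. I will cover mature films with concentrations from 0.5% to 10%, keep some azide-free, and log light every 15 minutes overnight. The untreated films must stay bright for this to be informative.
3. I will choose the smallest dose and briefest pretreatment that reach background and keep it there for the whole assay.
4. Pretreated tabs will receive fraction or vehicle, each with and without azide. Inhibition is reversible, so the azide groups must remain at full strength.
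5. I will incubate for 2 and 4 hours, watching a duplicate plate for returning light with the fraction present.
6. I will wash thoroughly before staining, since acid releases toxic hydrazoic acid from azide. After blank subtraction, percent remaining is 100 × fraction absorbance / matched vehicle absorbance.

Provided azide alone leaves the biomass in place, detachment that halts under azide and resumes after washout implicates active cells. Detachment from dark films suggests metabolism is unnecessary. If neither group detaches, I will check survival and try the fraction on fresh films.

Light is only a proxy for energy status, and this much azide adds salt stress. I will therefore include viable counts and an equimolar sodium chloride control, which means an extra 5.4% to match 6% azide.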